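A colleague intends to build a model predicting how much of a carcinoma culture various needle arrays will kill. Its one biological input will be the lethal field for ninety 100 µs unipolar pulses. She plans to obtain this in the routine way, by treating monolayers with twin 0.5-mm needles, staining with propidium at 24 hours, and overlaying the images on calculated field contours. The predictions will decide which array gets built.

**Review:** Every predicted area depends on that single input, and two parts of its measurement need revising.

By 24 hours, lesions may have retreated from their maximum at 2–4 hours. A retreated edge sits on a stronger contour, giving a higher threshold and smaller predicted kill zones. In addition, a 0.5-mm cathode bubbles vigorously under lethal trains of this kind. Her calculation leaves the gas out, and field distortion is likely, though not demonstrated.

She should calibrate with hollow stainless tubing, placing a 1.2-mm cathode 2.2 mm from a 0.5-mm anode, center to center, and recalculate the contours. She should add 75 µM propidium at 2–4 hours and read the edge beside the anode, square to the line between electrodes.

Laboratories disagree on these effects, so she should watch her strongest train for gas and keep parallel wells until the next day. Any shrinkage would not reveal its own cause. Stained cells might recover, making the early threshold too low, so she would then need independent confirmation of death. I recommend recalibrating this way before choosing an array.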